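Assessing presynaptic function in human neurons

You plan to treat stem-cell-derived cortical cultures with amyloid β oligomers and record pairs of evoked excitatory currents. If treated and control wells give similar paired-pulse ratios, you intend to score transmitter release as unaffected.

Measure exocytosis before scoring. In mouse hippocampal slices, low oligomer doses can raise release without altering the ratio. For human cultures, take neither that masking nor the ratio's reliability for granted. Results differ between laboratories and doses, so check the direction in your cells. Express a synaptic vesicle pHluorin reporter, give treated and vehicle wells identical stimulus trains, and normalize each fluorescence rise to the total signal in ammonium chloride. A larger rise indicates more exocytosis. Assign the score from this comparison at excitatory terminals.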